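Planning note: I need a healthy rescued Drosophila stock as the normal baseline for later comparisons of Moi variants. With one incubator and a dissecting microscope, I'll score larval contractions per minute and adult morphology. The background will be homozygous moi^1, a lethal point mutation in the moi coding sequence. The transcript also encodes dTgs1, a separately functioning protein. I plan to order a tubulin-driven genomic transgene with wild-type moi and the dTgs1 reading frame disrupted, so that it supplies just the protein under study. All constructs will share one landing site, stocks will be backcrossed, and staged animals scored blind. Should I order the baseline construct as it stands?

A normal baseline requires adequate amounts of both Moi and dTgs1. The proposed transgene supplies only Moi, so all dTgs1 must come from the two moi^1 chromosomes, through the very transcript that carries the mutation.

That transcript has to survive and be translated in a second reading frame. A simple missense change in moi might leave both steps untouched. However, a point mutation can also alter splicing or message stability, change how many ribosomes reach the other start codon, or affect both proteins where the frames overlap. The proteins' separate functions do not make their production independent, and nothing stated establishes that moi^1 leaves dTgs1 output normal.

Any shortfall would pass uncorrected into the rescued stock. dTgs1 hypermethylates the caps of small nuclear RNAs, in the same snRNP assembly pathway as Smn, so partial loss could plausibly impair larval movement and adult development. Those are exactly the planned readouts. Restoring Moi could therefore rescue lethality while leaving a subtly sick animal to define normal. The shared landing site controls position effects, and staging and blinding control scoring, but none would reveal a defect common to every stock. Backcrossing cannot remove an effect of moi^1 itself.

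Leaving the dTgs1 frame intact would cover that shortfall at little cost. Attribution to Moi is preserved because later constructs would share the backbone and differ only in moi, provided the variants spare dTgs1 coding and translation. Extra dTgs1 from the tubulin promoter could have effects of its own, as could extra Moi, but these can be checked with the equipment available.

Whether moi^1 actually reduces dTgs1 remains uncertain, but the construct as drawn carries an avoidable risk of an unhealthy baseline and should be changed. Order it with both reading frames intact, and confirm that the rescued stock matches the wild-type backcross strain in contractions and morphology before building the variants.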